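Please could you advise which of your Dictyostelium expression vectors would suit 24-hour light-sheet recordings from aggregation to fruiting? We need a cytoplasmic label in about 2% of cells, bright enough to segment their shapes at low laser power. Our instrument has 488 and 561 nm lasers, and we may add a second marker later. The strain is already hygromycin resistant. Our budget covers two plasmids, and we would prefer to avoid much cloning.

I don't supply vectors myself, but I would choose a ready-made, G418-selectable plasmid expressing Dictyostelium-adapted mCherry or mRFPmars from the actin 15 promoter. Excitation at 561 nm is gentler over 24 hours and gives less autofluorescence than 488 nm. The Dicty Stock Center and Addgene are the places to look, particularly the extrachromosomal pDM series. Check that your choice expresses the fluorophore without an insert, as many are designed for fusions.

I would spend the second purchase on an act5 knock-in vector carrying mCherry or mScarlet, which gives more uniform, stable expression and easier segmentation at the cost of screening clones. Confirm the resistance before ordering, because many act5 vectors use hygromycin. If the second marker is a firm plan, save that purchase for a blasticidin-selectable construct carrying GFP or Achilles, a yellow protein that works at 488 nm. Be wary of unfused mNeonGreen, which can lose most of its signal by the slug stage, possibly because its free C terminus triggers degradation. This may not hold in your strain, so compare growing cells with fully labeled slugs before relying on it.

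For the first recording:

1. Electroporate your strain, add 10 µg/ml G418 the next day, and allow one to two weeks for colonies.

2. Sort or screen for moderately bright cells that develop normally. Extrachromosomal expression varies widely, although plasmid loss matters little during development because cells divide very little.

3. Grow cells overnight in low-fluorescence medium to reduce background from ingested HL5, then wash well in phosphate buffer.

4. Mix one labeled cell with 49 unlabeled cells of the same strain, both from log-phase cultures. This sets your 2%, provided you correct for any dark transformants.

5. Start with 10 to 30 ms exposures, 1 to 2 µm steps and a stack every two minutes. Following individual protrusions will need short bursts at 10 to 15 s or faster.

Before committing to a full run, check that the cells fruit in your mount at 22°C with the lasers off. Development generally stalls under aqueous buffer, so an immersion chamber will need an air space or a gas-permeable oil arrangement compatible with your optics.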